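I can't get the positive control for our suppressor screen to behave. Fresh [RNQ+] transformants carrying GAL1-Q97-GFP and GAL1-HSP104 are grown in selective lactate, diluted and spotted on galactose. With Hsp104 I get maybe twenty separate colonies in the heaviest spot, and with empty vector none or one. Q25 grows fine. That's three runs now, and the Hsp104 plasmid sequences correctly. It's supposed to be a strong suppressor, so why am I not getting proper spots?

Hsp104 is most likely working but arriving too late. Lactate leaves both genes uninduced until plating, and Q97 aggregates within hours, while rescue probably depends on gradual loss of Rnq1 seeds. Colonies that recur with Hsp104 and hardly ever with vector support suppression.

Shift part of each culture into selective 2% galactose overnight to let protected cells grow out, and keep the rest in lactate. Equalize densities and spot tenfold dilutions of both on galactose and glucose. Adjust the induction time until Hsp104 grows evenly while vector stays inhibited. Preinduced glucose spots may be unequal, because Q97 kills cells during preculture.

If spots stay patchy:

- Look at GFP in eight survivors on galactose. Diffuse signal suggests prion loss or repeat contraction, which PCR across the repeat will distinguish, while dark cells have lost expression. Respot after regrowth without galactose. Full spots mean a heritable change, while another sprinkling means marginal rescue.
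- Express Hsp104 from the GPD promoter to give it a head start. If that restores full spots, check whether Rnq1 still pellets.
- The protein may be poorly expressed despite the correct sequence. Blot against the vector strain after six hours in galactose.

For the next run, include a cured tester, made by three passages on 3 to 5 mM guanidine hydrochloride, to define full rescue. For a second plasmid control, try Sis1 overexpression. Score screen hits mainly by even growth after preinduction, and count colonies against vector in the direct spots. Retest hits in fresh [RNQ+] cells and check Q97 expression, because preinduction can also enrich unrelated escapers.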